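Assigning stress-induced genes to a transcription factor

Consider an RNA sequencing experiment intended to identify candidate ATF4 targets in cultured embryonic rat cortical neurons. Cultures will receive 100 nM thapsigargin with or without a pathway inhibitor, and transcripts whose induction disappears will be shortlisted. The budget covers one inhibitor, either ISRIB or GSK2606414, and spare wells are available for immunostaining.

Choose the PERK inhibitor GSK2606414 at 2 µM, since this design requires ATF4 to fall. In these stressed neurons, it strongly suppresses ATF4, whereas 500 nM ISRIB partly restores protein synthesis and leaves ATF4 largely untouched. With ISRIB, true targets could stay induced and be wrongly excluded.

Findings vary by laboratory, so first measure translation and ATF4 in sister wells given vehicle, stressor, or stressor plus each drug. Recovering translation with persistent ATF4 identifies a drug that is active but unsuitable for this purpose. Sequence the inhibitor condition in which ATF4 drops, together with its controls.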